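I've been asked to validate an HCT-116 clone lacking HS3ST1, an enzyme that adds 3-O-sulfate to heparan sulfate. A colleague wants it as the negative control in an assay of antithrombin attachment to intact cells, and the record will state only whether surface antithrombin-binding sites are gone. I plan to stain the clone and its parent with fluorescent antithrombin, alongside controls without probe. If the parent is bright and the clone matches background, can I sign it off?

I need to think about what this stain is standing in for. HS3ST1 knockout in HCT-116 cells removes the signal while leaving most of the 3-O-sulfated heparan sulfate seen by mass spectrometry. That matters when someone takes a dark cell to mean that the whole modification has gone.

My colleague needs antithrombin binding itself, though, and I am measuring that directly. Whatever the leftover material is, it cannot change that readout's meaning. I'll stain as planned and, if the clone matches background, sign it off as lacking antithrombin-binding surface sites.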